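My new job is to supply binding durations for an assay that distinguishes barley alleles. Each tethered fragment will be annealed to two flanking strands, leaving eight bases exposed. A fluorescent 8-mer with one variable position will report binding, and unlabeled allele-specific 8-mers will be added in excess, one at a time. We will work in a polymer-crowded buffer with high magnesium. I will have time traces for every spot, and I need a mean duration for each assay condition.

The unlabeled strand that fits the allele is complementary to the very gap my probe occupies. With a partly degenerate probe in this sort of buffer, that can shorten measured dwells, toehold or no toehold. So I can't just measure the probe alone and copy its duration into every row. The evidence is thin, and labs have had different outcomes, which means I need to see what our constructs do.

I'll titrate the matching and one-base-mismatched strands separately in our buffer, including zero and the assay concentration. For each, I'll fit the durations. Where two exponentials are needed, my mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), weighted by event fractions. I'll tally localizations and event frequency separately, since fewer localizations could mean rarer events, briefer ones or both. Shorter exposures will check for missed events, and a final probe-only movie will check for lost sites.

If durations stay level, one value will do. If they drop, each condition gets its own measured value, which I won't call an intrinsic lifetime.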